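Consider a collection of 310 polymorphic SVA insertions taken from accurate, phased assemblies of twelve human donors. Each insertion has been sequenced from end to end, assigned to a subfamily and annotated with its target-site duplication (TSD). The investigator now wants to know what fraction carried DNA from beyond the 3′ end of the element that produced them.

Transcription can continue past a source SVA, entering its downstream TSD first. A real transduction may therefore be only that TSD, as short as about 9 bp. Siblings can also inherit the same segment, so requiring 30 bp and unique mapping undercounts.

Keep all extra 3′ sequence except poly(A) and isolated tail substitutions. Confirm short segments by matching them immediately after a candidate parent's tail, starting with its TSD, using unrelated flanks as chance controls. For multiple hits, find the origin by excluding copies followed by poly(A) or enclosed with an SVA inside one TSD pair.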